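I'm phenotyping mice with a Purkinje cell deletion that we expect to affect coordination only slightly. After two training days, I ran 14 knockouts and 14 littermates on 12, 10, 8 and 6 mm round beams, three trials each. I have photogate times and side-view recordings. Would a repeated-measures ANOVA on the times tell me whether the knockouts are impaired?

A poorly coordinated mouse can sometimes crawl across a beam about as fast as a healthy one walks, so your ANOVA could miss a real deficit.

Have someone blind to genotype label every recording first. A walk has the belly clear and the paws stepping on top. A crawl involves dragging the belly or clasping the sides. A fall, jump or rescue is a failure.

For each mouse and diameter, divide walked trials by all attempts, including failures. Compare how many mice of each genotype walked most trials, using Fisher's exact test at 0.05/4 = 0.0125. Examine all four beams, since a difference may emerge only at intermediate diameters or only at the narrowest.

Then report times and hindlimb slips by style. Similar times with more crawling support a masked deficit, provided weight and wire-hang strength don't explain it. Seek confirmation in ladder stepping patterns.

The evidence for masking comes from one line and labs differ, so compare your own crawled and walked times on the same beam.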